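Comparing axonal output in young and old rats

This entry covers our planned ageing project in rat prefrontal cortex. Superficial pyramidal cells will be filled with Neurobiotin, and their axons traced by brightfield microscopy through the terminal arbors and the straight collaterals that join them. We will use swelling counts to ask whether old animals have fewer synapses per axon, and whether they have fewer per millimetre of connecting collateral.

A difference in swellings need not be a difference in synapses. In peroxidase-filled superficial pyramidal cells of adult cat primary visual cortex, almost all clustered boutons are synaptic, but only about half of all swellings on connecting segments are. The rest contain mitochondria and no vesicles. This is not established for our species, area, ages or label, so handle one synapse per swelling as an assumption to check.

1. Trace at 100× and log arbor boutons and collateral swellings in separate columns, with the length of each collateral. A merged count cannot be reweighted later.

2. Include very small swellings and note their size. Size may predict synapses better than location, so discounting a count that omits them could remove too much.

3. Value arbor boutons at about one synapse and collateral swellings at 0.4 to 1. Light microscopy cannot resolve synapses, and this calculation shows cheaply how much that matters. One half is the first value to try for a single estimate.

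4. Vary the weight independently for the two ages, because a shared weight cancels from a density ratio and assumes that age leaves the synaptic fraction alone. For example, 30 swellings per millimetre in young rats and 20 in old would give overlapping ranges of 12 to 30 and 8 to 20 synapses.

5. Report ranges for conclusions that survive all the weights. Whole-axon totals should shift little as long as collaterals carry few of the swellings.

6. For a conclusion that changes, re-section arbor and collateral samples from both ages at 60 nm for serial electron microscopy. Check every mapped swelling for vesicles and a postsynaptic density, which clears false counts from those samples. Break the results down by size, cell and myelination, since an average may conceal differences.

When the collateral ranges overlap, as in the example, multiply each age group's density by its own measured synaptic fraction and base the ageing comparison on those values.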